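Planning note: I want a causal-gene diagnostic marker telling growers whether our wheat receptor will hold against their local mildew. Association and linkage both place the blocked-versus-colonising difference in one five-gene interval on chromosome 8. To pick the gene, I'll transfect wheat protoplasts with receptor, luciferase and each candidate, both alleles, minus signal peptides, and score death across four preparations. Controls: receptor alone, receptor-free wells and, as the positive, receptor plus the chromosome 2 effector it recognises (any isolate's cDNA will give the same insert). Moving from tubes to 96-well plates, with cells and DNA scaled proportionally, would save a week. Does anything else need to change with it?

Scaling cells and DNA together preserves their ratio, luciferase is sensitive enough for small wells, and your positive control and four preparations will expose poor or erratic transfection. Receptor-free wells cover candidates that are simply toxic. None of that argues for staying in tubes.

Your aside about the positive control gives me more pause. If any isolate's cDNA yields the same chromosome 2 effector, then the colonising isolates carry and transcribe something your receptor recognises, yet they grow anyway. The same effector has different consequences in different isolates, and your mapping says chromosome 8 decides which.

The interval could encode a second recognised effector, present in an active form only in blocked isolates. Your design would find that, but it would leave unexplained how the colonisers get away with expressing the first. A more economical explanation is that they carry a suppressor, which masks the chromosome 2 effector or interferes with the receptor's response. Alternatively, blocked isolates might supply something the effector needs for its delivery.

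Now consider a suppressor in your planned wells. With only receptor, luciferase and candidate, there is no effector-triggered death to prevent. Both alleles could look just like the four irrelevant genes while every control behaved perfectly. Even if one allele did trigger death, you would not have tested what allows colonisation, which is what the growers' marker has to predict.

So move to plates, and add a second arm in which each of the ten candidate constructs is transfected with both the receptor and the chromosome 2 effector. Compare these with receptor plus effector plus a neutral filler construct at equal total DNA. Use an effector dose that gives clear but submaximal death, since an excess could overwhelm real suppression. A gene whose colonising allele restores luminescence more than its blocked allele, without raising it in receptor-free wells, becomes your lead for the marker. If neither arm separates the alleles, turn to effects within the fungus, such as secretion, which protoplast expression bypasses.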